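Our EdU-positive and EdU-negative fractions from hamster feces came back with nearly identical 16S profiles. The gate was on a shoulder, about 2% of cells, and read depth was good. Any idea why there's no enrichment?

Most likely your gate caught the bright tail of the negatives. A 2% shoulder can easily be autofluorescence, stuck dye or clumps, and sorting it returns roughly the whole community at any read depth. Run a no-EdU sample through the same click and gate. If the shoulder persists, wash more with BSA, reduce the azide and try a far-red dye. If it disappears, the labeling is real but weak, so try fresh pellets in reduced medium with 10 to 50 µM EdU for two to four hours, anaerobically. If you labeled in buffer or diluted fecal supernatant alone, the cells may barely have replicated, so try 1:1 supernatant and reduced BHI broth. That ratio is a starting point for mouse feces, so check it against pure broth for hamsters.

Next comes sort purity, since unlabeled bacteria ride along in clumps or shared droplets. Disperse, filter, dilute and sort slowly in purity mode, triggering on a DNA stain and leaving a gap between gates. Rerun some positives and check them under a microscope.

If you collected only a few thousand cells, background DNA could also dominate both fractions. Compare them with a sheath blank and the unsorted sample. Resembling the blank points to contamination, so collect 100,000 cells or more and clean the fluidics.

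Should all that check out, the abundant taxa may simply be replicating at similar rates. Compare positives with the incubated, unsorted input within each animal, since small shifts can vanish in an ordination. If you can't get a distinct population, BONCAT is a good fallback, though it measures protein synthesis.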